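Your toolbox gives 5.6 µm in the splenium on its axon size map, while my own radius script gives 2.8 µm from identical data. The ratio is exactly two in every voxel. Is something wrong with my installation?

Your installation is almost certainly fine. An exact factor of two in every voxel points to the toolbox reporting diameter while your script reports radius, and a 2.8 µm radius is a 5.6 µm diameter. A real difference in fitting or noise handling would vary across voxels.

Confirm the definition in the toolbox's output description, then convert one map and put "radius" or "diameter" in the filenames. Check the convention when comparing with papers too, since both are common. Expect your value to exceed typical histological means, because MRI estimates are heavily weighted toward the largest axons.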